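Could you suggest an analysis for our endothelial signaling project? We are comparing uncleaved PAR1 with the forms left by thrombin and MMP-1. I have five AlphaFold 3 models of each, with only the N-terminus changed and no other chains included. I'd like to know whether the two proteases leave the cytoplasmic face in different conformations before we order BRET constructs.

Plan on a new round of predictions without the C-terminal tail. AlphaFold 3 can dock that tail into PAR1's own effector cavity, potentially making any form look activated. Excluding it from the analysis for low confidence would leave the displaced helices in your measurements.

1. Expand the present runs to 20 seeds with five models apiece, and tally tail insertions. Their frequency is not well established.
2. Repeat with all three sequences stopping just after helix 8 and lacking the signal peptide. Check that helix 8 is intact and that a neighboring stop agrees.
3. Measure Cα distances for generic pairs 3.50/6.36 and 5.58/8.47, plus two spanning the ligand pocket. Plot both pairs against active and inactive references.
4. Score N-terminal docking, including in the uncleaved form.
5. See how much opening each form loses with its tail gone, then compare the proteases using only the shortened sets.

Let the surviving differences guide your BRET designs, as predictions to be tested. Keep the tail in your arrestin recruitment constructs, where its phosphorylation matters.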